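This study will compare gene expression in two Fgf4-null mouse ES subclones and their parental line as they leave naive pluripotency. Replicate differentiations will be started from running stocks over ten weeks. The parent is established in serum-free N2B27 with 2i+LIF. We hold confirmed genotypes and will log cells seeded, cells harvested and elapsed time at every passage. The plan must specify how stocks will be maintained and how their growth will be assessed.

Ten weeks is a long time to keep Fgf4-null cells without serum. Their proliferation can fall severely in serum-free 2i+LIF, so shared MEK inhibition does not justify a shared maintenance protocol.

Both subclones will therefore be kept from the start on fibronectin in 2i+LIF containing 10% fetal bovine serum. Cells for each differentiation will be transferred to serum-free 2i+LIF at least one day beforehand, because serum can mask the signals that cells produce themselves. A parental culture will undergo the same addition and withdrawal, so that serum history is not confounded with genotype.

For each passage of duration t, we will calculate F as harvested cells divided by seeded cells, and doubling time as t × ln(2)/ln(F). Splits will be no thinner than 1:F. Cumulative doublings will be plotted for all ten weeks, since early passages may miss a later decline.

The slowdown has been described in only one parental background, without growth curves. Any lagging subclone will be tested in parallel with and without serum before being judged defective.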